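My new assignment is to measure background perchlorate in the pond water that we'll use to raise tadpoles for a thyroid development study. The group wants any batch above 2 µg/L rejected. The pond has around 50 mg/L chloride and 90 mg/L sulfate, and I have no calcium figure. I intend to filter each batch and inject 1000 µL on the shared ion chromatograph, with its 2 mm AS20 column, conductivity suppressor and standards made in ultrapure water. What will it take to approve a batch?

Reading the concentration off the calibration line won't be enough. In drinking water, injections this large can lose 30–50% of the perchlorate response near 1 µg/L, even with excellent replicates. Pond water could do something similar, and I might approve a batch that belongs down the drain. The effect varies by lab and its size in pond water is unknown, so I need my own number.

1. I'll run pond water, pond water with 2 µg/L added, and a 2 µg/L ultrapure-water standard, in triplicate at 1000 µL. Recovery (%) = 100 × (spiked − unspiked response) / standard response. If I get 85–115%, I'll use the method uncorrected. This step matters most.
2. If I don't, I'll try 500 µL for samples and standards and repeat the test. The quantification limit will be about 1.5 µg/L, just under our cutoff.
3. If recovery is still poor, I'll try barium/silver/hydrogen cartridges, adding calcium chloride since I don't know the calcium level. I'll rinse each new cartridge upside down with 15 mL of water, load it vertically at no more than 2 mL/min, and discard the first 6 mL. A blank, a standard and spiked pond water will get identical treatment.
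4. I'll run treated samples on 2 mm AG20/AS20 columns with 35 mmol/L KOH at 0.25 mL/min, 30 °C and 22 mA suppressor current. I'll inject 750 µL, allow 30 minutes and calibrate over 1.5–15 µg/L. Resolution under 1.3 means treating the original sample again with a fresh cartridge.
5. I'll reanalyze borderline batches instead of scaling them up by recovery. If nothing gives acceptable recovery, I'll send them for mass spectrometric detection.

A batch goes to the tadpoles once it reads below 2 µg/L, with that level inside my calibration and recovering at 85–115%.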